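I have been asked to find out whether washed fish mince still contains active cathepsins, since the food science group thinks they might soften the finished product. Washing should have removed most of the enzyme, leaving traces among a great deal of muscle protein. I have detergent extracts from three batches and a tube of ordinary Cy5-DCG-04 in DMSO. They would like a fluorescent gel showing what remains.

First I must hydrolyse the probe, giving it one hour in 10 mM NaOH and 10% DMSO, in darkness, just before use. It comes as an ethyl ester, and if I merely dilute it, labelled muscle proteins could outnumber and hide my cathepsins. The free acid should be more selective. I will use it at 1 µM, at pH 5.5 with DTT, and trust only bands that E-64 pretreatment removes. Support for this is qualitative and comes from other material, so my first gel will compare both forms, with and without inhibitor.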